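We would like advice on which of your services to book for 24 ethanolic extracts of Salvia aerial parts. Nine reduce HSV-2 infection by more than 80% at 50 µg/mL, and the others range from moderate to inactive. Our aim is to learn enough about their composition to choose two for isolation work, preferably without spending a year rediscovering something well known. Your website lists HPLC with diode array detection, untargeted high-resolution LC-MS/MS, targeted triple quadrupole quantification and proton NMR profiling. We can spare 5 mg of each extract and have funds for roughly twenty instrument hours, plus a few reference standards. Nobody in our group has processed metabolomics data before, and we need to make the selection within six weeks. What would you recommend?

We recommend untargeted high-resolution LC-MS/MS on all 24 extracts, with diode array data collected inline to 700 nm if possible. The inactive extracts matter, because they show which compounds track activity and which are simply common in Salvia.

We would divide the twenty hours as follows:

- Allow about fourteen hours for 15-minute runs in both ion modes, including blanks and pooled quality controls. Submit 1 mg of each extract, to be run at about 1 mg/mL or less in randomised order.
- Use three hours for standards and repeat injections.
- Keep three hours for proton NMR of the best four to six extracts. It reveals abundant compounds that ionise poorly, and the sample is recoverable.

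For standards, buy rosmarinic acid, carnosic acid, carnosol and ursolic acid. These are familiar Salvia constituents and likely rediscoveries. Prepare carnosic acid fresh, as it oxidises readily. Add pheophorbide a, which we can quantify at 650 nm in the same runs. This chlorophyll breakdown product is common in leaf extracts, and as little as 0.1% by mass could explain strong inhibition of an enveloped virus at your dose, even with dark incubation.

Please ask about data processing support when booking, since that is the main risk to your deadline. A workable route is MZmine for feature detection, followed by GNPS molecular networking and library matching. Ask for a ranked list of compound families enriched in active extracts, checked against the Salvia literature. With 24 samples, correlations are only leads, and an unmatched spectrum does not establish novelty.

Meanwhile, measure EC50 and cytotoxicity for at least the nine strong extracts, since inhibition above 80% at one dose cannot rank them. Include a pheophorbide a dilution curve under the same lighting, as its potency varies between labs and needs checking in your assay. Use it to predict each extract's inhibition from its pigment content, and look for clear excess activity at doses where the prediction is well below 100%. The pigment's presence alone is no reason to reject an extract. Retesting after polyamide treatment will help flag activity due to polyphenols. Aim to acquire data by week two and finish processing by week four, leaving time for confirmation.

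Choose two potent, selective, chemically different extracts whose activity is not explained by the known compounds, and for which you can obtain ample plant material. Triple quadrupole quantification becomes useful once you have targets. If processing help is unavailable, diode array HPLC against your standards plus NMR is the simpler fallback, though it says less about novelty.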